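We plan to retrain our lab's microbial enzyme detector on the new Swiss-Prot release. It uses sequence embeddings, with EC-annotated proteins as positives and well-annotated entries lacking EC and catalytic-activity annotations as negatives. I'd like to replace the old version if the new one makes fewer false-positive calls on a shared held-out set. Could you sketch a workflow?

Picking the version that flags fewer negatives could reward it for missing enzymes. Only about 60% of microbial negatives selected your way have support for a noncatalytic role, while about 5% have explicit catalytic annotations and another 10% have suggestive ones.

Grade training and held-out negatives before viewing predictions. Apply ordered rules to current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions, catching inhibitors, pseudoenzymes and noncatalytic subunits. Use "enzyme" for explicit catalysis, "likely enzyme" for strong indications, "nonenzyme" for a supported noncatalytic role without catalytic evidence, and "uncertain" otherwise. For both versions, report grade sizes, mean probabilities, and the held-out fraction flagged before and after excluding the two enzyme grades.

Is this sure to give you a better detector? No. You can rely on grading to expose doubtful labels, but it isn't established that removing or relabelling them improves a retrained model. That is only worth a try, checked against unchanged training labels on the same held-out set. Make grading part of this update, and choose between versions using the breakdown.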